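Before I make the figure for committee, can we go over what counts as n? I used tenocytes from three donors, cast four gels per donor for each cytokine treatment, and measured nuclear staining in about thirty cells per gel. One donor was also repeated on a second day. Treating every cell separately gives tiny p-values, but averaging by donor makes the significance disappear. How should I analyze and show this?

Your n is three donors. Cells and gels are subsamples, so counting them as independent makes the p-values misleadingly small.

Average cells within each gel, then gels within each donor and treatment. For the repeated donor, average the two days. Use a paired t-test, or repeated-measures ANOVA with Dunnett's comparisons for several cytokines, on log values if the effects are proportional. Pairing removes baseline donor differences and may recover your effect. A mixed model also works, but won't add much power.

Show a SuperPlot with faint gel means colored by donor and large donor means connected across treatments. Report the effect size and confidence interval. Three donors moving the same way make a respectable committee result even without significance, and more donors will strengthen it far more than extra cells.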